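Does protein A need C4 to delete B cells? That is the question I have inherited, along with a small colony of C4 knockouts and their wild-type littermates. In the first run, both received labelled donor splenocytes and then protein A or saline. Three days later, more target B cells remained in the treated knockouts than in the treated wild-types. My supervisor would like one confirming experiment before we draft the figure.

Simply repeating the run would repeat its ambiguity. Protein A acts through complexes with host IgG, and lifelong C4 deficiency may have changed that IgG. This could produce the whole gap even with matching totals, because subclass matters.

The essential change is to give both genotypes one batch of polyclonal IgG. Ideally I would cross genotype, challenge and supplementation in eight groups, but with this colony the four supplemented groups come first.

After a pre-bleed for total IgG and subclasses, every mouse gets 1 mg of human IgG intraperitoneally. I will avoid monoclonals, which can make challenge fatal. I will transfer labelled cells from one pool 24 hours later, challenge four hours after that, and harvest at 72 hours, confirming serum IgG. A few unsupplemented saline controls will reveal any depletion by IgG alone.

Depletion is 1 − (treated target recovery / mean matching saline recovery), and the genotype gap gets a confidence interval. If it survives, C4 becomes a stronger candidate. If it vanishes, I will write "not required under these conditions", without claiming that rescue proves the antibodies were abnormal. Either way, I will cross-check with C3 knockouts and acute complement depletion in wild-types.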